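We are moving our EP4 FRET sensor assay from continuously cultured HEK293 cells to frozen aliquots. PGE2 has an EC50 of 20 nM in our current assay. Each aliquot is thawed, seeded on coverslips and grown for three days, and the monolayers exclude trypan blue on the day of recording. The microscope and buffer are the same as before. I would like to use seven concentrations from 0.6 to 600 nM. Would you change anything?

Keep that series. The time to move it upwards is when a prostanoid receptor is assayed in permeabilized cells or membrane fragments, including fragments made by freezing and thawing. Membrane EC50 values can be roughly 10 to 30 times higher, although laboratories differ and you would need to check that against whole cells. Your cells have grown for three days and exclude dye, so their membranes are intact when you record. The existing EC50 is the right guide.

1. Prepare 0.6, 2, 6, 20, 60, 200 and 600 nM PGE2, plus a vehicle control, all with equal solvent.
2. Record a stable baseline, then let the response settle at each concentration.
3. Confirm that the curve levels off. With a Hill slope of one, 600 nM should give about 97% of maximum.
4. Fit the baseline, maximum and EC50, and repeat on independent days.

Include a coverslip from your continuous culture in the first session, as you would for any change of cell supply.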